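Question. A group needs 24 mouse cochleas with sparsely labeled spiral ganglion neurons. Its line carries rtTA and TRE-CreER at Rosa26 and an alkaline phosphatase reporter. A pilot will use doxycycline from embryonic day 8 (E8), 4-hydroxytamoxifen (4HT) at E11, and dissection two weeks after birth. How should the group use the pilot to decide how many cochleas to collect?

Model answer. The number is 24/p, where p is the usable fraction, but this pilot would estimate p only after an inducible promoter had been left inactive through early development. Such a delay can erode inducibility, probably by epigenetic silencing, and replication merely repeats the failure.

If the Tet promoter is affected in the ear, CreER will be scarce and p close to zero. The group would then budget for an enormous colony, or abandon a feasible project.

There is reason to suspect this. In retinal ganglion cells, the same driver needs doxycycline from E2–E4 for sparse labeling, despite 4HT coming only at E10–E12. Starts after about E5 give almost nothing, even with large 4HT doses. Whether the cochlea shares that window must be tested.

The pilot should first compare E3 and E8 starts, at 1 mg/mL until E12, with equal 4HT and doxycycline-only controls. If the delay matters, E3 should give more labeling. The group should titrate 4HT on the better schedule, and only then estimate p. Were half usable, it would collect at least 48 cochleas across several litters, all with that same doxycycline start.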